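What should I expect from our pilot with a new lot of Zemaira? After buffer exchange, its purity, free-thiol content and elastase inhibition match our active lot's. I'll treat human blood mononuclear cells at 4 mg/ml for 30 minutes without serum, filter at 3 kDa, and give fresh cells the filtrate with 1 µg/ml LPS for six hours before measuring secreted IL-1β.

A replacement lot can upset a prediction when it differs in some influential property that the label omits. For alpha-1-antitrypsin in this assay, that property is probably the free Cys232 thiol. Preparations short of it, such as Prolastin, yield little or no suppression, even though oxidized protein does better against ATP-triggered release.

Your material, however, is purified with a reducing step, and its thiol content already matches an active lot's. Your cells, dose and stimulus are also those for which the effect is established. Expect IL-1β release to fall by roughly 25–60% relative to filtrate from untreated cells, and run the pilot as written with your usual controls.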